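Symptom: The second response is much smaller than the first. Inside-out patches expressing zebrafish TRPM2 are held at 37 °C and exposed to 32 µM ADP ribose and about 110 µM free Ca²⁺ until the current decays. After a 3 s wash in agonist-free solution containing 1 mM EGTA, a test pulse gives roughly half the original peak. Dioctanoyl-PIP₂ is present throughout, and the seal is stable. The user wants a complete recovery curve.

Keep the EGTA wash and extend it to about 30 s. Zebrafish TRPM2 recovers fully under these conditions with a time constant near 5 s, so about half the peak is what a 3 s wash should give.

The wash composition becomes a problem with human TRPM2. Its inactivated state appears to hold Ca²⁺ so tightly that the roughly 1 nM left by EGTA prevents recovery for minutes. Partial recovery then requires low picomolar Ca²⁺, obtained with 10 mM of the chelator CDTA without Mg²⁺ or ADP ribose. These patches contain the zebrafish channel, for which 1 nM is low enough, so no change of chelator is needed.

Sample wash times from about 1 to 30 s, using fast solution exchange and test pulses of 1–2 s. Continue to leave ADP ribose out of the wash, since it slows recovery more than twofold. Normalize each peak to the initial response, fit an exponential against wash time excluding the pulses, and report the time constant and plateau.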